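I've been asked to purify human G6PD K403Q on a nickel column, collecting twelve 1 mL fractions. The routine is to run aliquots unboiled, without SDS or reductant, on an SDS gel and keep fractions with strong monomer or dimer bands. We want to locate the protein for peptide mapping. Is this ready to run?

I'd be judging by presence, which overstates success whenever the material must also perform. Red cells refilled with cholesterol contain the right amount and still pass poorly through filters.

Here, K403Q may well persist as the slow, dysfunctional dimer associated with poor structural NADP+ binding, whereas wild type runs about 70% monomer. For a functional ranking, I'd quantify each band's share and check excess slow dimer against activity, since other labs' findings are mixed.

But I only need to know which tubes contain protein. Either band answers that, and peptide mapping needs no catalysis. I'll run the routine as written and pool the fractions with strong G6PD bands.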